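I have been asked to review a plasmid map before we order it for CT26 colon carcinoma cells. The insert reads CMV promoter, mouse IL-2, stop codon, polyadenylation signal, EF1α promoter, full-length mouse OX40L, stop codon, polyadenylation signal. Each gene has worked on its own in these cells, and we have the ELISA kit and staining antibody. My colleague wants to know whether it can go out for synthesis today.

Seeing a secreted cytokine ahead of a type II ligand makes me check how they are connected. When the two share a reading frame through a 2A peptide, that order can leave the surface nearly bare while the cytokine comes out normally. In such a construct I would move the ligand to the front by default.

Here, though, IL-2 ends at its own stop codon and polyadenylation signal, and OX40L has its own promoter. Ribosomes will start the ligand afresh on a separate message. There is no linked translation and no 2A remnant to position, so that concern gives me no reason to swap the genes.

The usual review will do. I will confirm that each gene has a Kozak sequence, that IL-2 retains its signal peptide, and that OX40L retains its signal anchor. If those are right, we order it today as drawn.

When it arrives, I will validate it like any two-cassette plasmid, with surface staining and a supernatant ELISA about two days after transfection, using our single-gene plasmids as positive controls.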